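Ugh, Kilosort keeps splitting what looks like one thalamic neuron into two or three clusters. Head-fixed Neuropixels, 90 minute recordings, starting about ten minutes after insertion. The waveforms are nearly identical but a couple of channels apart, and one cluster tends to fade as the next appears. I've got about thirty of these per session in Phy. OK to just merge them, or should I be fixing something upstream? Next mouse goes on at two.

This is almost certainly drift, with the neuron moving along the probe and getting a new template as it goes. Merging is fine after checking, but thirty per session is worth fixing upstream, and the likeliest cause is tissue still relaxing ten minutes after insertion.

For the two o'clock mouse, I'd do this:

1. Insert slowly, around 2 to 5 µm per second. If the anatomy allows, overshoot by about 100 µm and retract to the target.
2. Wait 30 to 45 minutes before recording. If head fixation time is limited, even 20 to 30 should help.
3. Cover the craniotomy with agarose or silicone gel, keep it from drying, and check that the headplate, clamp and probe holder are tight.

To identify the cause, look at a plot of spike depth against time from an old session. A steady shift that flattens out means settling. Abrupt jumps with licking or running suggest brain movement or a loose mount, while drift that never slows suggests holder creep, cable tension or swelling.

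For existing data, check that drift correction is actually enabled before doing any more manual work. Use Kilosort 2.5 or later, and in Kilosort 4 try nblocks at 5 for nonrigid correction on a full-length Neuropixels 1.0 recording. If splits persist, try DREDge motion correction through SpikeInterface, with Kilosort's own correction turned off. Sort into a new folder to preserve your curation.

In Phy, merge when the waveforms match, the position shifts in the same direction as neighboring units, and the combined firing rate and amplitude run smoothly through the handover. The merged autocorrelogram should keep a clean refractory period, but that is weak evidence when clusters barely overlap in time, so check that their task or stimulus responses match as well. Thalamic bursts also produce shrinking spikes at intervals of 2 to 5 ms, so judge violations within about 1 to 1.5 ms. For doubtful cases, keep one cluster and analyze only its stable period.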